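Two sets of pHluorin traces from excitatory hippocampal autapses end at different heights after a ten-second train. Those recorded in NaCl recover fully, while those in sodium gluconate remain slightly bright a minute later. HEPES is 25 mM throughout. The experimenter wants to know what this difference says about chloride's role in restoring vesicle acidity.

The usual reading credits the plateau to chloride because HEPES was matched, overlooking their interaction. A vesicle's pH drop is roughly H/B, where H is protons delivered per volume and B is buffer capacity, including trapped buffer. With chloride, pumping continues to resting pH. Without it, H appears limited, so B sets the endpoint.

This mechanism is inferred, so test it by comparing chloride, gluconate and non-buffering methanesulfonate in 5 and 25 mM HEPES. Fit free plateaus, and time acidification during a surface acid quench. If only slowing persists throughout low chloride, conclude that chloride speeds acidification.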